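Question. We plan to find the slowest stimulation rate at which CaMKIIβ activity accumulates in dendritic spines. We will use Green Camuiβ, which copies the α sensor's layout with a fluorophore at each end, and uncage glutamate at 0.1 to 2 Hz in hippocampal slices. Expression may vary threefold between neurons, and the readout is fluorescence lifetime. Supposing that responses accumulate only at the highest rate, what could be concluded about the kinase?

Model answer. Uneven expression is the obvious worry, but lifetime, unlike intensity, does not scale with the amount of fluorophore.

More troubling is that one doubly labelled construct represents the native protein, on the strength of a relative's good behaviour. Added bulk can block a molecule's normal contacts while everything visible seems healthy. A membrane transporter tagged for on-demand destruction can sit mostly in the wrong compartment, possibly through disturbed trafficking, although the cells grow normally.

Here the vulnerable contacts join the subunits of the holoenzyme, where neighbours phosphorylate one another to prolong activity. A poorly assembled sensor should fade sooner between pulses, so we would overestimate the rate that native β requires.

We could conclude only that this sensor needs fast stimulation. The layout preserves α holoenzymes but appears to disrupt β, which yields many smaller species in lysate, although endogenous subunits might partly repair it in neurons. Express the sensor and singly tagged β separately in HEK293 cells for two days, and run cleared lysates on Superose 6 with fluorescence detection. Later peaks indicate incomplete assembly, provided a denaturing gel excludes cleavage. If they appear, change linkers or add untagged subunits, then repeat both the sizing and the frequency series.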